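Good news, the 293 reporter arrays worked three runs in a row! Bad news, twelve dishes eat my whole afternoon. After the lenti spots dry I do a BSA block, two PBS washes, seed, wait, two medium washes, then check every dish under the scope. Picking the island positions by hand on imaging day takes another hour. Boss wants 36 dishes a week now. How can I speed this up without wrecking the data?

I'd try dropping all four washes and automating the position picking. Dried vector largely stays where it was printed, and with 293 cells rinsing can increase cross-contamination, possibly by sweeping vector or loose cells onto neighbouring islands.

- Seed gently onto the unrinsed array, leave it still for 30 minutes at room temperature, then incubate in the same medium.
- Save the island grid as a position list. Mark each dish's orientation, register two or three landmarks, and let the software calculate the rest. With autofocus, this should take a few minutes per dish.
- Run three sessions of twelve, in staggered trays of four to six. Seed one tray while another attaches, keeping the attachment time constant.
- Use a repeating pipette aimed at the wall, an aspirator with a disinfectant trap, and one cell suspension remixed before each tray.
- Check the first and last dish of each tray after attachment. A quick automated overview on imaging day can catch other failures, using preset exclusion rules.

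Skipping washes relies on cell-repellent gaps, such as polyacrylamide, which should make the BSA block unnecessary too. If BSA is all that confines your cells, you may still need the block and a gentle wash after seeding. The benefit is uncertain on other surfaces, so first compare three dishes each way from one print run, looking at cells per island, stray cells, percentage positive, reporter response and fluorescent cells on vector-free islands.

If that is still too slow, try printing into glass-bottomed six-well plates, provided your printer and stage accept them. Six plates would cover the week, though they need a validation run. Whichever format you use, put controls in every batch so that day effects don't masquerade as results.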